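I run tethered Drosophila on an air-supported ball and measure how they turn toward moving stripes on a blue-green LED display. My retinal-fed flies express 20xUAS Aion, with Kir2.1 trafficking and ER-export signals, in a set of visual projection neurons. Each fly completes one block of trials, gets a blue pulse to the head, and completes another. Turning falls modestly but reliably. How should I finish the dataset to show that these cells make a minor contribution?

Your combination of 20xUAS and trafficking-enhanced Aion stands out, because it can impair behavior before activation. Your first block may already be abnormal, leaving little for the pulse to remove.

Compare that block with driver-only and effector-only flies on the same rig. If your flies turn less, deal with light first, since Aion can integrate the display's glow over minutes. Shield the preparation, dim the display or change its wavelength, apply 595 nm closing light, and retest all genotypes alike. If the deficit stays, move to 5xUAS at the same landing site and repeat the comparison. That is where I would start any new Aion line with these signals, although the evidence comes from only one kind of larval neuron.

Once the baseline is normal, record blocks before opening, after opening, and after closing. Try 460 nm at 8 mW/cm² for about 5 seconds, and compare the inhibition with Kir2.1 under your driver. Settle on the lowest expression that silences adequately and allows recovery. Only then judge whether the contribution is minor.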